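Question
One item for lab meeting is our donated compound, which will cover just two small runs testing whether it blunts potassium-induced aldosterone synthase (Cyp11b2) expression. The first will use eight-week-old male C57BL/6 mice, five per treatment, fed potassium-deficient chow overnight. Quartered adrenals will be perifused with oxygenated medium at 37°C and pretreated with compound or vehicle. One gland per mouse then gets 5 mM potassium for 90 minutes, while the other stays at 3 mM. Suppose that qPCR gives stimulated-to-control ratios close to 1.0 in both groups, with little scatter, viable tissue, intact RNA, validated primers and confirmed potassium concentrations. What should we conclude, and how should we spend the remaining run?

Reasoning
Start with the vehicle group: if potassium induced nothing there, the compound had nothing to blunt, and it remains untested. The tight scatter suggests a consistently unresponsive preparation, so more mice would hardly help. Your checks also dispose of dead tissue, degraded RNA and wrong solutions.

Could the glomerulosa signal be diluted in whole adrenal RNA? Cyp11b2 is essentially confined to that zone, so its fold change should survive. Could 90 minutes be too short? Possibly, but calcium signalling starts quickly and transcription can follow within an hour, while longer perifusion risks deterioration. The diet might dampen responsiveness, though one night seems too brief to shrink the zone, and lowering the starting transcript should make induction easier to see. I would keep both.

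That leaves the stimulus and the animals. Glomerulosa cells normally sense a step from 3 to 5 mM, but it is modest and needs responsive tissue. And these mice are all male. Here I am drawing on background knowledge, since your result cannot show it: the mouse adrenal is strongly sexually dimorphic after puberty, androgens influence its potassium channels and steroid production, and females tend to mount stronger aldosterone responses. Uniformly weak responders given a brief, mild stimulus could produce exactly these flat ratios. Repeating in males with adjusted timing would risk spending the last compound on the same problem.

Would much higher potassium be the simpler fix? It might force induction, but it could also override partial inhibition and take us away from the physiological question. Changing sex preserves that question. It is my best bet, although I am only moderately confident, and fortunately we can check it without using any compound.

So I would record the first run as a failed induction and move to age-matched females, first running a few through the same protocol with vehicle alone. Keep the compound frozen until that pilot shows clear induction, then spend it on the paired-gland comparison in females, with five mice each on compound and vehicle.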